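Binding can look weak or absent when a preparation omits whatever normally supports it.

Consider a floppy protein fragment that grips its partner at two sites. Purification under unfolding conditions can largely disable the weaker grip, possibly by destroying local structure that aligns the two. Both sites remain, yet their presence doesn't guarantee that they work.

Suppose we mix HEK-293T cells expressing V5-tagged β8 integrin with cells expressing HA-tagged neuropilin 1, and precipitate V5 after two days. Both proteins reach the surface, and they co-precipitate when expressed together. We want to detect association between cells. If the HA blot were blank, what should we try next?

Here too, the binding parts are offered without their support, which hides what they can do.

| Fragment | Co-culture |
|---|---|
| Weaker grip | Capture from a neighbour |
| Presumed aligning structure | Neuropilin in the bait cell |
| Grip underestimated | False "same cell only" verdict |

The fragment needs gentler purification, but neither gentler lysis nor crosslinking supplies an absent protein.

For this pair, on qualitative evidence, detectable capture requires neuropilin in the integrin's own cell. Next, co-transfect the bait cells with Myc-neuropilin, mix with HA neighbours after 24 hours, and culture for 48 more. Blot specifically for HA. It must exceed both empty-neighbour and combined-lysate controls, and be absent without bait.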